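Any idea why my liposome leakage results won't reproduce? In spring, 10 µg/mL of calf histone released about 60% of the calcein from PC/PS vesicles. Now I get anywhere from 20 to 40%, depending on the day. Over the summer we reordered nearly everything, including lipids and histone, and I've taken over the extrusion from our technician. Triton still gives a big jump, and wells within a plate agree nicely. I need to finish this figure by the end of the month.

My best bet is that the amount of lipid per well now varies between preparations. Leakage depends on the protein-to-lipid ratio, and Triton normalization won't correct for that. A new histone lot could explain the drop since spring, but hardly the daily scatter. In order, I'd check these:

1. Lipid recovery and vesicle quality may have changed with the handover. Measure lipid after the column by Stewart assay, or phosphate assay in phosphate-free buffer, and fix the final concentration at spring's value, typically 25 to 50 µM. Dry films under vacuum for at least two hours, freeze-thaw five times, and extrude 21 times through 100 nm pores, unless the technician did otherwise. Check size by DLS and use within two days.
2. The new histone may differ. Calf preparations are mixtures whose composition varies by type and lot, so compare labels and run old and new on a 15% gel. Use single-use aliquots in low-binding tubes, and reset the dose by titration if needed.
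3. Buffers may be osmotically mismatched. Concentrated calcein contributes considerable osmolality, so match inside and outside, and hold pH and temperature constant. Rising fluorescence without histone points to leaky vesicles, while a high, steady baseline suggests free dye.
4. The lipids may differ or have oxidized. Confirm the same acyl chains and PS fraction, and try fresh stocks stored under argon.

The quickest test is one plate crossing two independent vesicle preparations with old and new histone, at matched lipid and 2.5 to 40 µg/mL protein. Have the technician make one preparation if possible, and repeat the next day. Differences that follow the vesicles, histone or day tell you where to look. If no old histone remains, melittin makes a useful reference. Tonight, compare raw baseline and Triton readings with spring's, provided the gain was unchanged.

If 60% doesn't return within a week, build the figure from three fresh preparations with one histone lot, as a dose-response without pooling spring's data.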